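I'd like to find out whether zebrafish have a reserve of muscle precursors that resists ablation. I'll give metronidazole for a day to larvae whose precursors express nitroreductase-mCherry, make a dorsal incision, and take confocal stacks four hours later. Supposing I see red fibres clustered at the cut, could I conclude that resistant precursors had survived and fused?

Your argument runs from a protein in one cell to the activity of another, so ask how else the protein could arrive. Reporters that move on their own make their source seem more widespread than it is. Botanists meet this when mCherry made in one root layer passes into the next, suggesting gene activity where there may be none.

Your treatment supplies dying red cells, and your incision supplies damaged fibres that probably admit their spilled mCherry. You could therefore announce a resistant reserve even if every precursor had died.

So no, that result would show neither survival nor regeneration. Existing fibres can redden rapidly and temporarily under these conditions without any fusion, whether before or after treatment. With that single stack, describe them as probable uptake, noting that earlier labelling cannot be excluded.

To test your idea, add images before the cut and daily for three days. Remove previously red and transiently red fibres from the lineage count, retaining those with lasting new label. Look separately for intact mononucleate precursors, ignoring mobile phagocytes full of debris. For doubtful fibres, take frames every ten minutes and look for an identifiable cell merging as its colour spreads through the fibre.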